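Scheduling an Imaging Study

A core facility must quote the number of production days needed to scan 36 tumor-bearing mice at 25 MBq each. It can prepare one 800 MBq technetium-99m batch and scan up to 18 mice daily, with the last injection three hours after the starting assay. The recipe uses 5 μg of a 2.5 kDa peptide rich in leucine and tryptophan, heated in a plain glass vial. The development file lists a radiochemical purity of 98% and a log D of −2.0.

A hasty quotation would promise two days, because it would treat all labeled peptide as available for injection. The correct budget contains a term missing from the file:

Usable activity = starting activity × recovery × radiochemical purity × decay factor.

With complete recovery, 800 × 0.98 × 0.71 gives about 557 MBq, or 22 doses. However, untreated glass may retain over 80% of a few micrograms of peptide bearing hydrophobic residues. Overall hydrophilicity does not prevent this, and chromatography of the solution cannot reveal it. At 20% recovery, a batch supplies four doses and the study takes nine days. Lower recovery could lengthen it further. An allowance based on generic surface capacity is also unsafe, since the true loss can be at least double that estimate.

The facility should therefore settle the formulation before quoting. First, it labels 5, 15 and 30 μg in silanized vials, with an untreated comparator, at the production volume and heating conditions. Second, it assays the withdrawn product and the empty vessel, taking recovery as decay-corrected product activity over starting activity.

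Third, it converts each mass to nmol (1000 × μg / molecular weight) and divides MBq by that amount. Here, 15 μg is 6 nmol, giving about 133 GBq/μmol.

Fourth, it establishes an acceptable molar activity range by biodistribution, recording injected peptide mass, before adopting any removal of unlabeled peptide. Modest carrier can improve tumor uptake, probably by occupying sites in other tissues, although too much competes at the tumor.

Finally, it confirms reproducible recovery at full scale for a mass within that range. A two-day schedule requires 450 MBq daily, and thus recovery of about 81% or better.

Such recovery cannot be presumed even after silanization. The provisional loss figure is sparsely supported, and the carrier optimum depends on tracer and model, so the quotation must rest on local measurements. Should the original vial perform well, it can stay.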